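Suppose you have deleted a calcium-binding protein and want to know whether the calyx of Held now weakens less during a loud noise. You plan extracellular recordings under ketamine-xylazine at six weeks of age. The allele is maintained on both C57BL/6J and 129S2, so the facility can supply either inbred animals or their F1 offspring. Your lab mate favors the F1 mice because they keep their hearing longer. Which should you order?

Order pure C57BL/6J littermates. At six weeks their hearing can still be normal, which you can verify with auditory brainstem responses. The larger issue is what the synapse does in silence. Hybrid neurons fire about twice as fast, probably depressing the terminal before you switch on the speaker. If your controls hardly decline any further, how will you detect a mutant that declines less?

Even in C57BL/6J, measure each neuron's spontaneous rate. Then play 400 ms broadband bursts at 80 dB SPL. Take the EPSP's maximum rate of rise, average it over the final 50 ms, and divide by its value before the sound. Plot that ratio against spontaneous rate, and compare genotypes separately below and above 20 Hz, checking that their spontaneous and driven rates match.

The slow cells tell you most, and in controls they should lose about two fifths of their strength. Only a third to a half of your cells will qualify, so breed generously. The strain advice rests on few animals, so check your first controls against that expectation.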